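Can you remove a working part and see no difference? Plant biologists can. They delete the domain through which an immune receptor recognises a pathogen protein, and sometimes still recover the two together, because the remaining receptor supports the association. An assay that accepts either source of a signal says little about the loss of one. Myography users may find this useful for requests like the following.

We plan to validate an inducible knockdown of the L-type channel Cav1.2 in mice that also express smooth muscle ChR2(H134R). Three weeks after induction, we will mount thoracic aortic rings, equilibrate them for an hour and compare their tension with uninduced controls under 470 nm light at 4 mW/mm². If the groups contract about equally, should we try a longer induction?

This design also takes away one contributor and reads a signal that carries no mark of its origin. Whatever another contributor supplies will be credited to the first. Cav1.2 stands where the deleted domain did, and ChR2, which passes calcium, stands for the remaining receptor. Surviving force would be read as surviving Cav1.2, and a good knockdown dismissed.

Before changing the induction, change the light. At this brightness, aorta contracts nearly fully even under complete L-type block, apparently using calcium that enters through ChR2. Prolonged exposure alkalinizes the cells as well. We recommend two light-response curves on uninduced rings, one untreated and one in 1 µM nifedipine, covering 0.01–7 mW/mm² with seven minutes per exposure. Your ceiling is the highest intensity giving 95% block, capped at 0.1 mW/mm² unless you confirm steady intracellular pH. Compare the groups again below that ceiling, using fresh rings.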